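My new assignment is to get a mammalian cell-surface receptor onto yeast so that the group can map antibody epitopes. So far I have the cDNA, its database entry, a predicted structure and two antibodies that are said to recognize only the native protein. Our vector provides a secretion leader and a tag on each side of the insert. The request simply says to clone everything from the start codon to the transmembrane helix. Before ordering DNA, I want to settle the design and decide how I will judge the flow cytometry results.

A display signal reports only protein that has made it through secretion, and a short exposed hydrophobic segment can hold back the entire fusion. The requested insert could contain two such segments. One is the native signal peptide, and the other is any hydrophobic stretch between the fold and the membrane, which a topology annotation still calls extracellular. With either present, I should be ready for two weak tags and almost no conformational binding, which I could easily blame on the fold. Aggregation and retention are the likely cause, but that is untested and the evidence covers just one protein.

1. I will omit the native signal peptide and flag hydrophobic residues outside the predicted domain. Exon junctions offer candidate cuts, provided that I keep the fold, its cysteines and the epitopes we need.

2. I will build versions with and without each suspect segment and induce them three separate times. This comparison matters most.

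3. I will set voltages on a separate, well-displayed control, then measure both tags and both antibodies.

4. For each stain, I will divide the geometric mean by that of the trimmed construct. Two low tags indicate poor display, and an even lower antibody ratio suggests poor folding as well. Losing only the C-terminal tag suggests truncation.

5. I will heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them and stain. Binding should fall if the antibodies report folding.

6. I will keep the construct with the best conformational binding and display.

If it displays well but still binds weakly, the fold may also be unstable. I would then mutagenize it at about three nucleotide changes per gene and sort for binding relative to display. I would check hits with an antibody not used in sorting, a heat denaturation curve and size-exclusion chromatography of the soluble protein.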